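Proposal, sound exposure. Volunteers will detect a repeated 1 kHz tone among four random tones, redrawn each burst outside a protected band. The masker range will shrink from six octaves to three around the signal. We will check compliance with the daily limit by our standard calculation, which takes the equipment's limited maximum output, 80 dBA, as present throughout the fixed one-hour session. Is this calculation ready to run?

Review. I paused at the smaller range, because gathering sparse, unpredictable distractors near a target can hide it surprisingly well, probably by making them confusable with it. With tonal maskers like these, thresholds can rise by roughly 20 dB even though the protected band stays put. Adaptive tracks would then spend longer at high levels, and an exposure estimate based on earlier thresholds would be too low.

That rise may well happen here, but no threshold enters this calculation. It already assumes the greatest possible output for the entire session, and poorer performance can neither exceed that output nor lengthen the hour. The result is an upper bound with either masker range. Run the calculation as written.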